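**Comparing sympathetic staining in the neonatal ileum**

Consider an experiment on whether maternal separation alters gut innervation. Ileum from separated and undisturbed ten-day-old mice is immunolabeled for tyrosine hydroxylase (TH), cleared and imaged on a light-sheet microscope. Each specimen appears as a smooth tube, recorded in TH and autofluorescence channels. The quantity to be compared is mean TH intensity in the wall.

A smooth appearance does not establish that the wall is whole. Outer muscle can detach almost undetectably, carrying away the richly stained myenteric plexus. Before measuring, therefore, reconstruct 3D surfaces from both channels of coded specimens. Rotate each, looking for steps down to bare submucosa, and retain only wall with complete myenteric and submucosal plexuses. Next, display TH and cut away bundles arriving from the mesentery, which inflate the mean and can survive an autofluorescence outline. Excluding mucosa and lumen, divide summed original TH intensity by retained volume. Neither bias has been quantified, so compare trimmed and untrimmed values.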